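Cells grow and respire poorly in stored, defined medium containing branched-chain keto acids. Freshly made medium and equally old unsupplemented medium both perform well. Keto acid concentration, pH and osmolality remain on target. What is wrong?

Check riboflavin first. Keto isoleucine and keto leucine can speed its breakdown, and it supplies the FAD and FMN needed for respiration. It is so scarce that most could disappear while millimolar keto acids stay on target. Cells may tolerate a partial loss, though, so confirm by adding it back.

Alternatively, a little of the keto acid is turning into something inhibitory during storage. Converting 1% of a millimolar supplement gives around ten micromolar product while staying within assay error. Branched-chain aldehydes from decarboxylation, encouraged by light and riboflavin, are plausible candidates. Keto acids also tie up cysteine, though it probably remains available to cells.

To distinguish them, measure riboflavin in all three media by HPLC with fluorescence detection or LC-MS, using standard addition. Top up the stored medium with riboflavin alone to the recipe level, and separately with fresh cysteine and vitamins. Also mix stored and fresh supplemented medium 1:1. Compare growth and oxygen consumption with both unmixed media. Rescue by a top-up favors depletion, while a mixture that still inhibits favors a toxic product. Adding keto acid stock aged alone to fresh base shows whether the supplement deteriorates by itself or needs other medium components.

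Either way, store the base unsupplemented, cold and dark, and add the keto acids on the day from single-use stocks kept at -80 °C. Warm only what you need. If you must store complete medium, try frozen, light-protected aliquots and set their shelf life by riboflavin content and cell performance, since keto acid concentration misses the problem.

If the top-ups fail and you need the culprit identified, age each keto acid separately in medium, then compare fresh and stored samples by headspace GC-MS or DNPH derivatization with LC-MS.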